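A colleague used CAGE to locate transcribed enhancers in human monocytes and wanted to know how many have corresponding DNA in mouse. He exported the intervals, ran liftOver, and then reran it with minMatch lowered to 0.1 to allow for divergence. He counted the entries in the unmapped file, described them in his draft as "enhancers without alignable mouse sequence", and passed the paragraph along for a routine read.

Entries in that file are produced whenever the chains offer no adequate match for an interval. Those chains reflect one pipeline's choices about seeding and filtering, and a different pipeline will align many of the omitted regions. This is as true of CAGE intervals as of ChIP-seq peaks. Lowering minMatch was sensible, but it does nothing for entries marked "Deleted", so his count is probably too high.

He should keep that run and test the complete enhancer list against an independent multispecies alignment, such as Ensembl EPO, using consistent assemblies. Any enhancer with at least one base matched to a mouse base, rather than a gap, passes. He should then pool the successes from the two sources and describe only what remains as "not alignable by either method". A similar pass rate in EPO would not vindicate the draft, because the failures must be compared enhancer by enhancer.

His count might shrink by about half, but support for that figure is too slight to use it as a correction. He should obtain his own and spot-check gene order around the recovered enhancers.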